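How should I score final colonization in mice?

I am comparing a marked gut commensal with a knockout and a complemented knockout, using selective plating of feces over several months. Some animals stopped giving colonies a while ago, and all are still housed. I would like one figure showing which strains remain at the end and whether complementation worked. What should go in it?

Plate separate gut segments from every animal at a shared endpoint, including those that stopped giving colonies. Use weighed contents from the proximal small intestine, ileum, cecum and colon. Plot CFU/g by strain and segment, showing detection limits and the fraction positive.

Feces only report shedding. Bacteria can remain inside through a couple of months of negative cultures, and your complement could resemble the wild type there despite vanishing from pellets. How widely this happens is unknown, so collect feces just before necropsy and see whether the two measurements agree in your animals.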